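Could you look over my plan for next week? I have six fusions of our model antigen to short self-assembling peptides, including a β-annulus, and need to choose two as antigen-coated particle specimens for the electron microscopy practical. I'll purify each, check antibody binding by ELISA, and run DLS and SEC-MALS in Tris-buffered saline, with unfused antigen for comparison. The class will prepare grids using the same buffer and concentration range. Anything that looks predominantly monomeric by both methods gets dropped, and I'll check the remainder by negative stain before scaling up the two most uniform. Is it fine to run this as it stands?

The main danger in this screen is discarding a fusion that would have made good particles. Short assembling peptides, including the β-annulus, generally need a threshold concentration, and a size exclusion column both dilutes the sample and offers a surface that can retain assemblies. A real particle could therefore look monomeric by SEC-MALS. However, rejection also requires a monomeric result by DLS, which involves no column and is strongly weighted toward large species. A useful particle population is unlikely to escape both.

The buffer comes next, since salt and pH can alter peptide association, and the antigen or a purification tag could obstruct it. Some rejected fusions might well assemble under other conditions. That would matter if the aim were to establish which peptides can assemble, but the class will use this buffer and concentration range, so failure here is a fair reason for exclusion.

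False positives could arise from aggregates that scatter strongly and still bind antibody. Unfused antigen shows whether the antigen associates by itself, and negative stain separates regular particles from clumps. Adsorption to an ELISA plate can disturb assemblies, so binding does not strictly prove surface display, but that is a small concern for a microscopy teaching specimen.

Finally, uranyl stains are acidic, and drying on carbon can flatten or break delicate particles. Tris avoids the precipitation that phosphate causes with uranyl salts, and any serious damage will appear in the planned staining check before scale-up.

The selection closely matches the intended use, so the plan is very likely sound and can run as it stands.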